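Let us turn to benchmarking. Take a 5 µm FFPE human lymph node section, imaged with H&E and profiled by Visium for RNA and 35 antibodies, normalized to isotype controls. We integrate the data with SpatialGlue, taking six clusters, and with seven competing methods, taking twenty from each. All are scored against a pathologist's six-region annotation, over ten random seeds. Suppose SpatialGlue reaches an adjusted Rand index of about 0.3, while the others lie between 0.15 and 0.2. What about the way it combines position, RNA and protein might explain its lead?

Before crediting the architecture, we should ask whether the scores are comparable. The adjusted Rand index counts pairs of spots placed together or apart. When we score twenty clusters against six regions, we force the competitors to separate many pairs that the pathologist grouped, and the correction for chance does not remove this penalty.

How large is it? With six equal regions and twenty similarly sized clusters, even a method that never crossed a regional boundary would score only about 0.4, whereas six clusters could reach 1. The exact ceiling depends on the sizes, but a penalty of more than twofold could readily account for the gap between 0.3 and 0.15–0.2. Ten seeds merely repeat the same handicap.

SpatialGlue's spatial graphs and attention weighting of RNA and protein might help, but to find out we must recluster every method at six, ideally also comparing across a shared range of cluster numbers. For now, we cannot attribute the lead to its integration, because the unequal cluster counts could explain all of it.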